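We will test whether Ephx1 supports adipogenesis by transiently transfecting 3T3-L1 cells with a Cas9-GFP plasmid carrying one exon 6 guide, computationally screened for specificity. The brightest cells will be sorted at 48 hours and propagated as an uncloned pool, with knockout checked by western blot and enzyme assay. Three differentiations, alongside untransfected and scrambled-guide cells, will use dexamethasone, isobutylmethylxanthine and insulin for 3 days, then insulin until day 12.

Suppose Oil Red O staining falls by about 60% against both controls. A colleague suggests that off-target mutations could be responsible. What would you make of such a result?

Let's start with what Oil Red O sees, which is neutral lipid in the well. A 60% fall means fewer adipocytes, less lipid in each, or fewer cells. If Ephx1 were irrelevant, we'd expect the edited pool to stain like the scrambled pool, unless something else came with this guide.

Off-target mutation is one candidate, and sorting the brightest cells does select for high Cas9 exposure. But we're keeping an uncloned pool, so a rare mutation in one founder gets diluted among many others. To remove 60% of the staining, an unintended site would have to be disrupted in something like half the cells or more, probably on multiple alleles, and also happen to matter for adipogenesis. With a specificity-screened guide and transient expression, that combination is possible but unlikely. The worry would be much stronger with a single clone.

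We should also ask whether handling could do it, since 3T3-L1 cells differentiate poorly after stress, extended passage or failure to reach confluence. Scrambled-guide cells taken through the same transfection, sorting and expansion cover that, and the drop is just as large against them as against untransfected cells. They don't experience a DNA cut, but that acute response should be long over by induction. Comparable confluence at induction and an intact monolayer at day 12 would dispose of simple cell loss.

So, provided the blot and enzyme assay confirm the knockout, we'd read this as good evidence that Ephx1 supports adipogenic lipid accumulation in 3T3-L1 cells, with off-target damage an unlikely explanation. PPARγ and adiponectin measurements would tell us whether differentiation itself or just lipid storage is reduced. A second guide or a guide-resistant rescue would formally answer our colleague, and we'd expect it to confirm the result.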